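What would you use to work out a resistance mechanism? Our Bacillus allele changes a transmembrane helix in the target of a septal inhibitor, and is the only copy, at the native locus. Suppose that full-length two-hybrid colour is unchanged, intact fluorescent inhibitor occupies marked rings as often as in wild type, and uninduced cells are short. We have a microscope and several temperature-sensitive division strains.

Inferring retained binding from a reporter in another host can be unsafe. With helix substitutions, colour sometimes stays the same although the inhibitor no longer reaches the septum. The cause is unknown, and the result is a mistaken case for activation.

That error requires recruitment to have failed. In your scenario the inhibitor is at the rings, with no wild-type target present to bring it there. Short cells also point independently towards overactive division.

Go ahead with the usual tests for activation. Compare length distributions without inhibitor in matched media, checking that growth rates are similar. Then move the allele into your temperature-sensitive strains and plate at intermediate temperatures. Rescue of partly defective division would strengthen the case.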